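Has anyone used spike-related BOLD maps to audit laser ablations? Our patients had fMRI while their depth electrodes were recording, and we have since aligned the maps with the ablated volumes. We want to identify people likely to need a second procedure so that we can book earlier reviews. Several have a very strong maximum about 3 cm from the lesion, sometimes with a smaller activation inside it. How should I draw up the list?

Best answer: Depth contacts dim the MRI signal around them, which can make the crucial activation look minor. A surviving maximum therefore cannot, by itself, mark someone as a likely failure. Among maps with a dominant peak, flag those where the ablation missed all significant clusters. Where it spared the peak but took other significant activation, make no prediction either way and continue normal follow-up. Flagging those people too risks many false alarms. Support comes from limited resection data, and centres disagree, so try the rule on your past ablations first.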